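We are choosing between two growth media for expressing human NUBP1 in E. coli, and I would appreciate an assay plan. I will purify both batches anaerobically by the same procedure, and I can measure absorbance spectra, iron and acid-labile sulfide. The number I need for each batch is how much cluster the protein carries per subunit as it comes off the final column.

Assay each batch directly. Extra preparation matters when you want NUBP1's apo oligomeric state, since even colorless protein can be a dimer that separates after strong chelation. Your quantity is the cluster content at the end of purification, so untreated protein is the correct sample. A chelator could strip out what you are trying to measure.

Record a UV–visible spectrum promptly in a sealed anaerobic cuvette, looking for broad cluster absorbance near 400 nm. At the same time, take replicate aliquots for iron, acid-labile sulfide and protein, with column buffer as the blank. Use a protein assay compatible with your reductant, because clusters also contribute to absorbance at 280 nm.

Divide the molar iron and sulfide concentrations by the subunit concentration. Roughly equal amounts, together with the expected spectrum, support bound cluster, whereas surplus iron should not be counted as cluster. Keep the delay between elution and assay the same for both batches, and choose the medium that reproducibly gives more cluster per subunit in the untreated protein.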